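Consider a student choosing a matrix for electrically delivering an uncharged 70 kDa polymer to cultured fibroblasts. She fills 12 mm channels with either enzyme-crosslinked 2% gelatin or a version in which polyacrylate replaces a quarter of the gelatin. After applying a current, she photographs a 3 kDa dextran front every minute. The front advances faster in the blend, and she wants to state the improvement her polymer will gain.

The comparison must be repeated at the cargo's size. Large dextrans can have roughly half the mobility of small ones in gelatin, yet about one and a half times their mobility in the blend, tripling the gap between gels. She should run 3, 10 and 70 kDa tracers through both gels in culture medium, in triplicate. For each, she subtracts field-off from field-on velocity and divides by that gel's measured field. The 70 kDa ratio answers her question. This reversal has limited, mixed support, so her own curves must establish whether it occurs.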